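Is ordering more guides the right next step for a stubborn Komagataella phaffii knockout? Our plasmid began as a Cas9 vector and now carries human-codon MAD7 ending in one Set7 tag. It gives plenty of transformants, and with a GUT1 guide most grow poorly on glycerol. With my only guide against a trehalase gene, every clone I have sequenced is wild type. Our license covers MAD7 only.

**Best answer:** The usual response is to try more guides, which wastes time if the nuclease construct itself is weak. That can happen when MAD7 retains a Cas9 vector's SV40 nuclear localization signal, or when a host-optimized gene gives few colonies and little editing. Your human-codon gene already carries Set7, and it disrupts GUT1 well. You have no reason to rebuild it, so go ahead and order guides.

Choose at least two new 21-nucleotide spacers early in the coding region, each beside a protospacer adjacent motif that starts with three thymines. Avoid motifs starting with cytosine, which rarely work here. Keep your present scaffold and promoter, and transform the GUT1 plasmid alongside as a positive control. Some guides simply fail, even with a good nuclease.

Expect that this locus may edit less readily than GUT1. For a 95% chance of a hit at frequency p, screen ln(0.05)/ln(1−p) colonies, which means 29 if you assume 10%. Sequence the candidates and keep one with a frameshift, since in-frame changes may preserve activity.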